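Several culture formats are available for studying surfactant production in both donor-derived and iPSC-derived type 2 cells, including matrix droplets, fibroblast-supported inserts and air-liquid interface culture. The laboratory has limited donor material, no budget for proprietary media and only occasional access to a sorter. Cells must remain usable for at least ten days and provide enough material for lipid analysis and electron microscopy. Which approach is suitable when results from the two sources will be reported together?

I'd use feeder-free matrix droplets for both, as they expand scarce cells, need no routine sorting and keep fibroblast lipids out of the analysis.

1. Enrich donor cells with HTII-280 magnetic beads, saving the sorter for NKX2-1 or CPM enrichment of iPSC-derived cells.
2. Seed about 400 cells/µL in growth factor-reduced Matrigel, expanding in homemade CK+DCI for iPSC-derived cells and a published serum-free medium for donor cells.
3. Grow to similar confluence, starting the slower donor cells one to two weeks earlier, then give both the same medium with CHIR withdrawn for about five days to encourage maturation, confirming SFTPC persists.
4. Fix one droplet in glutaraldehyde for microscopy and pool several for lipids, normalizing to DNA and including a matrix-only blank.

Air-liquid interface is better for collecting secreted surfactant, but needs more cells. Fibroblast inserts are the fallback for poorly growing donors. Even then, keep iPSC-derived cells feeder-free and report the difference, since fibroblasts such as MRC5 can lower their SFTPC within a week.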